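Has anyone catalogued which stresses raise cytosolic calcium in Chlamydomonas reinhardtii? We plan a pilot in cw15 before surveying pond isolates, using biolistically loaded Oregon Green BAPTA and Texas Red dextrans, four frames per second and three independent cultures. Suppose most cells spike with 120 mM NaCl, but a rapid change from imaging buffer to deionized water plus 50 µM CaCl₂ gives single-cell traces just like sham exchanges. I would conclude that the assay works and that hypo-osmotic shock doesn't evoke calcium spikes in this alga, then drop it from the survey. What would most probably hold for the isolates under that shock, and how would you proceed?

I can't vouch for a complete catalogue, so I will work from the pilot. What does the salt response establish? It shows that loaded cells can report a calcium rise. It does not show that they can sense swelling normally, since salt pushes water the opposite way.

Could the recording miss spikes? Four frames per second should catch events lasting a second or more. Dextran dyes largely stay in the cytosol. Is 50 µM calcium too little? It is still hundreds of times the resting cytosolic level, so influx remains possible.

Which cells reach the analysis? Only those that survive bombardment and stay attached through the exchange. Fragile responders might be lost, but I would want a stronger explanation for uniformly quiet traces.

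Where does the incoming water go? In cw15, which lacks a normal wall, it can expand the cell while the contractile vacuoles bail it out. In a walled cell, it presses the membrane against a restraint. The mechanical load differs, and any sensing that relies on contact with the wall would be missing in cw15. Could a naked membrane stretch more and respond better? It could, so I can't be certain of the direction. But three cultures of one mutant all share the same defect, in a structure central to this stress.

Pond isolates will almost all have walls. Chlamydomonas has mechanosensitive channels, and calcium responses to sudden dilution are widespread in walled organisms. I therefore think the isolates will more likely than not spike under this shock, even with a flat cw15 result.

I would keep hypo-osmotic shock in the survey and limit the negative conclusion to cw15. First, run a walled wild type beside cw15 with the same buffer, shock and sham, and use that walled strain as the survey reference.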